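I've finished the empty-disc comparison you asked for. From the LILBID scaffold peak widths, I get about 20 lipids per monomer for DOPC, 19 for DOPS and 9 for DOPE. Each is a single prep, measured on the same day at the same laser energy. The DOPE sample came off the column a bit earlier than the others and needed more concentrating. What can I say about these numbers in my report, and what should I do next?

You can report that DOPC and DOPS behaved similarly, with roughly 20 lipids retained per scaffold monomer under these conditions. Single preps can't distinguish 20 from 19. A tie is what I'd expect, as PS's charge and hydrogen bonding add little to retention here, possibly because the scaffold mainly touches the tails. These are estimates of lipids still attached after laser dissociation, well below what an intact disc holds, so state the laser energy, scaffold size and how you converted width to count.

Give the DOPE value as provisional, without concluding that PE binds more weakly. Pure DOPE prefers a nonbilayer phase and forms discs poorly, and the early elution and apparently low yield suggest aggregates or other larger particles. You could write, "DOPE gave about 9 lipids per monomer, but atypical elution suggests this sample was not comparable."

Next, overlay the SEC traces and check the DOPE sample by DLS or negative-stain EM. Then make discs with 25% and 50% DOPE in DOPC, alongside fresh DOPC and DOPS, and keep only those that elute normally. If the count falls with increasing PE in well-formed discs, you have evidence for a headgroup effect.

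Aim for three independent preps each, measured at matched concentration and two or three laser energies, and report means with standard deviations. Include lipid-free scaffold as your zero, and calculate the centroid shift divided by lipid mass as a cross-check, since salt and instrument resolution also affect width. The centroid gives the mean and the width gives the spread, so the two counts need not match.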